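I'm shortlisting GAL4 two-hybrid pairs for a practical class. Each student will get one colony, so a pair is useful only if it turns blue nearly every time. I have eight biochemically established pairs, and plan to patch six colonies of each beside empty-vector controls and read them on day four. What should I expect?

Expect that some may fail despite binding. You are giving each population a single label, which can conceal a distinct subset, much as staining all forms of a brain enzyme together can conceal the loss of its mature form. In two-hybrid tests, real partners sometimes activate reporters in only 5–20% of colonies, and six patches can easily miss them. Anyone asking whether the proteins interact would need to score 50–100 individually.

That error matters only when rare response and no response lead to different decisions. For your class, both mean rejection. Even a pair responding in 20% of colonies would give six positives less than once in ten thousand tries, whereas a nearly universal responder usually will.

Go ahead with six. Shortlist pairs whose patches all grow and turn blue with clean controls, and label the others unsuitable for the class.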